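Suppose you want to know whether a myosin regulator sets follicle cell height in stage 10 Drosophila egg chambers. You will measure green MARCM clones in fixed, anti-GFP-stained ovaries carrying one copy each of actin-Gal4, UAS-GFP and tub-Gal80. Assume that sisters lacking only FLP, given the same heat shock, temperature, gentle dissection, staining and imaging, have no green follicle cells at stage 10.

**1. When can a green follicle cell be wrongly called mutant?**

In one set of actin-Gal4/tub-Gal80 stocks, antibody-stained ovaries show apparently leaky GFP beginning at stage 6. The mechanism is unresolved. Where this happens, non-mutant cells can enter the mutant sample and make a defect seem milder, so late scoring depends on a matched control that cannot make clones.

**2. Which detail decides the matter here?**

The sisters without FLP are dark at the very stage being measured. Any green arising without FLP should have appeared in them too. They have no second Gal80 copy to mask it, and their staining and imaging are equally sensitive. This supports using GFP at stage 10 in these flies under these conditions.

**3. How should you analyze cell height?**

Use ordinary MARCM scoring. There is no reason to retreat to younger chambers or rebuild the stocks with a different marker. Identify stage 10 chambers, count the green cells as homozygous mutant, and compare their heights with those of control clones at equivalent positions.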